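When a coating disappears, has it been destroyed? Filtration membranes layered with molybdenum disulfide can shed their fresh coating in water, probably because it never made close contact with the support. Someone seeing only the faded membrane might blame oxidation. Wherever adhesion is marginal, relocation can masquerade as chemistry.

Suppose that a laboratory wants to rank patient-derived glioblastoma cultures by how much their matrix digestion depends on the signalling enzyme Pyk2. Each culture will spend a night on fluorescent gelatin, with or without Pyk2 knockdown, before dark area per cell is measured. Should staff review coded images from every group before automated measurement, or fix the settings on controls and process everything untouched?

The gelatin is the vulnerable film, and living cells provide the stress that water provides for the filter. Gelatin pulled out of place looks as dark as gelatin digested. A culture that depends heavily on Pyk2 could thus appear indifferent to its loss, or even stimulated. Brief drying helps the filter, but that remedy is particular to its materials.

Review the images first. Pyk2 knockdown can make some primary glioblastoma cultures fold and tear a coating that serves their controls well, probably because the cells pull harder. Staff should outline sharp gaps beside bright, gathered gelatin and tally that area separately. They should exclude gaps and folds before setting the background and brightness cutoff, then count cells in the same remaining regions. Where tearing and digestion cannot be told apart, the culture should be reported as unquantifiable.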